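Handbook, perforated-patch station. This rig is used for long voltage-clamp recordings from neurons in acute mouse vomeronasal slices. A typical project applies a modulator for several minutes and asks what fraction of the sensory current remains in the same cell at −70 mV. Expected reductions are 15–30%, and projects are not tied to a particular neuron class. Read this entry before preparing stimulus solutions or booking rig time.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050), because responders can give around 500 pA. Urine at 1:100 gives a few picoamperes, leaving modest reductions within the noise.
2. Book time to screen the apical layer, because at best about one neuron in ten responds, and sometimes under one percent.
3. Verify amplitude and stability with vehicle pulses, because the expected size rests on sparse whole-cell evidence.
4. Calculate 1 − I(drug)/I(control) per neuron, because cells vary widely, and confirm washout to exclude rundown.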